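Read hastily, a strong SpyCatcher–SpyTag band on a gel means that these two proteins had joined efficiently by sampling time. Yet leftover partners can keep bonding in storage, even after boiling in detergent, possibly because one refolds. My note from this reading is that a mixture can go on changing after I consider it settled.

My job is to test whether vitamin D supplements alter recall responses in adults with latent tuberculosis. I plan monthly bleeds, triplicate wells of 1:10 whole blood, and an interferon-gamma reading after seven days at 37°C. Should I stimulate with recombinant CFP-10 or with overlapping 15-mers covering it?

I too would be leaving reactive ingredients together, which gives the original form time to disappear. The stored gel sample gains a product, whereas my wells could lose their antigen, probably to blood proteases. Both groups might then sit near zero, hiding any supplement effect. The gel can be run at once, but my cells need their week, so I need a more durable stimulus.

I'll take the protein. Short peptides, though useful overnight or with isolated mononuclear cells, can fail in week-long whole blood. I'll use 5 µg/mL, aim below 0.1 EU/mL of endotoxin, and include an irrelevant protein made the same way. Since not every lab finds this gap, I'll pilot both formats at both durations in sensitised and unexposed donors, looking for peptide responses that vanish in the longer assay.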